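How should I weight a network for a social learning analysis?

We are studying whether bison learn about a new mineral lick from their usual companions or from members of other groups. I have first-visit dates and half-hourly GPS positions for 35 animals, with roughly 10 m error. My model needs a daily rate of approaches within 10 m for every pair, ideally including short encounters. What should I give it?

The usual choice is to interpolate each track and use the resulting rates, but that could understate companions' opportunities to learn from each other. Independent smoothing uncovers rare encounters while sometimes nudging group-mates out of range, and those losses can dominate.

Predict every minute, count each half hour once if any minute qualifies, and set each pair's daily rate beside its raw rate. Do this within and between groups. Offsets linger, so whole windows can still disappear. If companions' rates drop, fit your learning model with each network and report whether its answer changes.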